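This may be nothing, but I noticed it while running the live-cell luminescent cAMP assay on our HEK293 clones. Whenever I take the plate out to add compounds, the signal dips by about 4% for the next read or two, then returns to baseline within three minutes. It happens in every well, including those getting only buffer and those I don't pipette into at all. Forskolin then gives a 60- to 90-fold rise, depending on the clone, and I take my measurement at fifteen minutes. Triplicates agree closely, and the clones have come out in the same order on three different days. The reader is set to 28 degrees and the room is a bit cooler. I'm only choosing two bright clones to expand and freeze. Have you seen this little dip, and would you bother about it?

I wouldn't bother about it. A small, reversible dip is common in live-cell luminescence assays and is most likely the plate briefly changing temperature outside the reader, since light output is temperature sensitive. Seeing it in untouched wells rules out your compounds and pipetting.

It is a 4% wobble that has gone twelve minutes before you measure a 60- to 90-fold response, and your ranking holds across three days, so it won't affect your choice.

Pick your two best clones, expand them and freeze plenty of early-passage vials.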